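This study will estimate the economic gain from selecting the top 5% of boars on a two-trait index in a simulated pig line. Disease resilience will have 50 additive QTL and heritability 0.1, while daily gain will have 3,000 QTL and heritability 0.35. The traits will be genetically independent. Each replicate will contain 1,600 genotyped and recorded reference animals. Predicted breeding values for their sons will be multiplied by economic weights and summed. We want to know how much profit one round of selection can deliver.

Predict resilience with a tuned random forest, benchmarked against GBLUP and rescaled before it enters the index, and predict daily gain with GBLUP. Profit depends on how well the boars are ranked. In simulated pigs, the forest is more accurate for additive traits with about 50 QTL, especially with a reference set this small and heritability this low. Using GBLUP for both traits would give up progress in resilience. For a trait with thousands of QTL, GBLUP remains the right choice.

1. We will reserve one replicate to tune the forest's markers per split and minimum leaf size against the sons' true resilience values.
2. In that replicate, we will regress true values on forest predictions and save the slope b. It will be above one, because forest predictions are compressed. Left uncorrected, they would give resilience less influence than its economic weight intends.
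3. In every remaining replicate, we will fit the forest and GBLUP to the same resilience records, together with BayesB, which may do as well as the forest. Daily gain will receive GBLUP only.
4. We will report each model's correlation with the sons' true values, its regression slope, and its paired accuracy difference from GBLUP with a standard error.
5. We will rescale each forest prediction as u = b × (prediction − mean prediction). GBLUP slopes are near one, so those predictions need only centring.
6. For each resilience model, we will form I = w₁u(resilience) + w₂u(daily gain), where w₁ and w₂ are the economic weights, and select the top 5% of boars.
7. We will calculate the selected boars' superiority in true economic merit and halve it to obtain their contribution to the progeny mean.

The headline profit estimate will use the rescaled forest if its accuracy gain exceeds sampling error, or BayesB if it matches that gain. If neither clears that threshold, it will use GBLUP.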